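A fisheries surveyor would naturally assume that fewer sightings far from the aircraft mean more fish overlooked. However, observers may record several distant schools as one patch, while listing close ones individually. Correcting for missed fish then adds fish already counted. One entry in a record can stand for several individuals.

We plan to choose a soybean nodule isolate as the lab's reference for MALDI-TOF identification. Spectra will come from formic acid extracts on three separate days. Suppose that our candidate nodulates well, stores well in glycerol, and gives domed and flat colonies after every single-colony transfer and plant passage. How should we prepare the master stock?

A reference must represent one individual type, yet any group left unresolved gets filed under a single name. Our colony resembles the distant patch, with its founding cells as the schools. We could enter two organisms' proteins as one spectrum. Unlike the surveyor, we cannot fall back on totals, since we need each member alone.

Forms that keep returning may be separate bacteria, which can share nodules and probably cling together during streaking. Handle the candidate as a suspected mixture.

1. Test a dilute sodium deoxycholate series against plain buffer. No concentration is established, so choose one that both types survive.
2. Suspend one colony in it and vortex for five minutes at maximum speed.
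3. Dilution-plate and incubate for at least seven days.
4. Replate several colonies of each type, checking for one morphology and a reproducible BOX-PCR fingerprint.
5. Identify the true-breeding lines, test each for nodulation, and stock genetically distinct ones separately.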